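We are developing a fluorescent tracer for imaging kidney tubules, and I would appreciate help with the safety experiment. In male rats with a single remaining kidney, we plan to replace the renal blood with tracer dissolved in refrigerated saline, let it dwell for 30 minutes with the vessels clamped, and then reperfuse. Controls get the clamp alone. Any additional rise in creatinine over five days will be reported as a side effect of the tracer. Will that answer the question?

Your vehicle stands out, because it sits in a kidney that has no blood flow. Cold saline alone can cause heavier, longer-lasting damage than your mild, blood-filled clamp, so you could wrongly blame the tracer. Using it at 15 °C is unlikely to help. Deliver the tracer in a preservation solution such as HTK at 4 °C, where that fluid protects best, after confirming compatibility. Compare it against an identical flush without tracer. Not all laboratories find this saline effect, so test both vehicles alone against clamping, following creatinine and histology through day 5.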